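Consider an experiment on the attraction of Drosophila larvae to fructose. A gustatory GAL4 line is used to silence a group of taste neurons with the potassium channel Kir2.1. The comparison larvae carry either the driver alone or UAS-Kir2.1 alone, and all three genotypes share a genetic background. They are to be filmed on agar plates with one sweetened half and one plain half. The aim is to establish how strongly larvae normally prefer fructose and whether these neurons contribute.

Before accepting a control score as normal, ask what the control animals express. In tetanus toxin experiments, controls often express an inactive toxin in the targeted neurons. That protein can itself weaken behavior, so its score may underestimate the normal response and a separate non-expressing group is needed.

Here the silencer is Kir2.1, and each control carries only one half of the expression system. No animal makes tetanus toxin in either form. The usual comparison with the two parental controls is appropriate, and it proceeds as follows.

1. Choose a fructose concentration from a dose-response curve in control larvae, using one that gives clear attraction.
2. Test all three genotypes in the same sessions, at the same age and temperature. Alternate the orientation of the sweetened half.
3. Compute preference as (time on fructose − time on plain agar)/total time. Average the larvae on each plate so that the plate is the replicate.
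4. Fit a one-way analysis of variance and use Tukey's method to obtain confidence intervals for the three pairwise differences.
5. Report both control means with their intervals. If they agree closely, they describe normal fructose preference in this background. If they differ substantially, investigate the insertions and stocks before settling on one value.
6. Subtract the silenced mean from each control mean. A clear reduction relative to both supports a role for the neurons, whereas a reduction relative to only one is inconclusive.
7. Check in the recordings that the silenced larvae crawl well enough to sample both halves. Cell-specific rescue of a sensory mutant, where available, provides independent support.

The control scores can be reported as they stand. There is no reason to add an inactive-toxin group or to describe the measured preference as a likely underestimate.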